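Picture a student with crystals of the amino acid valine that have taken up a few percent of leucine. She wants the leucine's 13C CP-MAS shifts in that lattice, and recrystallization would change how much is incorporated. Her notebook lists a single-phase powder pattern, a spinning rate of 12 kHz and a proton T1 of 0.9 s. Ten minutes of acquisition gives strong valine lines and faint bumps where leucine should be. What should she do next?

A snap answer would mistake a scarce guest for a slowly relaxing one and reach for the ball mill. Grinding dry with a little copper(II) chloride is useful when a proton T1 of many minutes starves you of scans. But look at her notebook, where T1 is 0.9 s. She already has the speed that doping would offer.

She should keep the crystals untreated, set the delay to 1.3 times T1, about 1.2 s, and accumulate overnight. Signal-to-noise grows with the square root of time, so sixteen hours will improve it nearly tenfold.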